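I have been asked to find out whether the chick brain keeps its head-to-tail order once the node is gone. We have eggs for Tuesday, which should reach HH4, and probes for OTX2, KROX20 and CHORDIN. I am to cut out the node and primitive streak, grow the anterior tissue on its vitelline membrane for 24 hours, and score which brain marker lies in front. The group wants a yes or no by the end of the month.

The usual approach is to leave the cut open inside a roomy barrier, but that can reverse the very order I am scoring. The separated neural plate halves grow forwards, collide and push backwards into the slot. OTX2 then often lands behind KROX20, and I could mistake displaced tissue for lost polarity.

So I need the midline to heal. Working in filter-paper culture, I will remove the node, streak and any emerging axial mesendoderm, clear away yolk and saline, and push the sides together with an eyelash knife. With a soldering iron at about 250°C, I will burn spots in the membrane close around the entire explant. Before incubating, I will confirm that the edges touch and record which end is anterior.

Support for this fix comes from example movies and stains, so I will pilot the burn distance and film a few explants. Equally confined intact embryos and stage-matched explants retaining the node will be my controls. I will analyse CHORDIN-positive explants separately. Normal order in the negatives would show only that coarse patterning can proceed without the node after excision.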